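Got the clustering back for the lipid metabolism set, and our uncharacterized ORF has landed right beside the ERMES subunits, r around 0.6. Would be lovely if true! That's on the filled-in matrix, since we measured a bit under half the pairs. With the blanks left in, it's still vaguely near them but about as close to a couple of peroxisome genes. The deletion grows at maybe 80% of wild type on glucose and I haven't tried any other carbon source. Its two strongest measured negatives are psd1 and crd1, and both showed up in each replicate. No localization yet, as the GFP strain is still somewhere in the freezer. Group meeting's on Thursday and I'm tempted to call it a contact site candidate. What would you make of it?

I'd call it a candidate for mitochondrial lipid metabolism, with contact sites as one hypothesis. With over half the matrix filled in, the 0.6 is probably inflated, because imputation borrows from similar profiles. Your best evidence is psd1 and crd1, which fit ERMES but also other mitochondrial membrane defects.

In order, I would:

1. Recalculate the ERMES and peroxisome correlations using only shared measured partners, noting how many there are. Then drop psd1 and crd1 to see whether they carry the whole resemblance.
2. Spot tenfold dilutions on glucose and glycerol at 30°C and 37°C today, alongside wild type and an ERMES mutant. Glycerol needs about three days, and a defect supports a mitochondrial role, provided the strain hasn't lost its mtDNA. Oleate tests the peroxisome option if glycerol growth is normal.
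3. Streak out the GFP strain and image it with MitoTracker. Puncta along mitochondria would justify colocalization with tagged Mdm34, plus a peroxisome marker, since peroxisomes can sit beside ERMES. Stain the deletion too, as ERMES mutants have rounded mitochondria.

On Thursday, lead with the two replicated negatives and show both clusterings. If the tests are inconclusive, screen the deletion as a query against the full set to replace the imputed scores.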